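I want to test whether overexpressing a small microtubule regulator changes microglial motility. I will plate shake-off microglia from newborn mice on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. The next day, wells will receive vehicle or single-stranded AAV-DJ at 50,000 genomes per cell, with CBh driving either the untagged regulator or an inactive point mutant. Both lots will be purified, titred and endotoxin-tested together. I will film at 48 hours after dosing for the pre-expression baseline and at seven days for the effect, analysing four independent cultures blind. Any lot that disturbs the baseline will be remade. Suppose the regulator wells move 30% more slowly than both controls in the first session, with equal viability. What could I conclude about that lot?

A slowdown across four independent cultures, analysed blind, deserves an explanation. Equal viability argues against dying cells. Serum, CSF-1 and collagen are present in every well, and the mutant wells receive the same capsid at the same nominal dose, so a general response to AAV does not explain it. Microglia are sensitive to contaminants, but purifying, titring and endotoxin-testing the lots together makes a large difference in quality less likely, without excluding one.

The regulator lot also encodes an active protein, and blaming the preparation assumes that this protein is still absent at 48 hours. Is it? Single-stranded AAV must become double-stranded before transcription, and expression can take a week or more to peak. Onset is much earlier, however, and is often within a day or two in culture. AAV-DJ is efficient in many cultured cells, CBh is a strong promoter, and the dose is substantial. Microglia can be difficult to transduce, and findings on early AAV-DJ expression in them vary from lab to lab, so I cannot be sure how much they would make, but a modest amount of a microtubule regulator could be enough. With no tag, nothing in my movies would reveal its arrival.

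Early expression would slow the regulator wells while leaving mutant and vehicle wells alike, with viability intact. That is exactly the supposed result. My rule could therefore make me discard a good lot because it worked. Each equally potent replacement would fail too, and I might finally accept a weak preparation because it left the baseline alone. Normalizing day seven to this session would also shrink or erase a real effect.

I could not conclude that the lot is faulty, and I would keep it. Early action of the regulator seems the likelier explanation, though it is unproven. In the next cultures I would film the baseline just before dosing and measure regulator protein in sister wells at 48 hours, treating that session as an early experimental time point. Slowing without any rise above endogenous protein would be my reason to suspect the preparation again.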